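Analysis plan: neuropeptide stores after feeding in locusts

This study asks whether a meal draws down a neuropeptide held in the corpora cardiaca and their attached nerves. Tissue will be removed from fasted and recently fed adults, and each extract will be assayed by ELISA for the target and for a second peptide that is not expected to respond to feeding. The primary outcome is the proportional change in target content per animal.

Both peptides will first be mapped by whole-mount double immunolabeling. The second will count as a recovery control only if it occupies the same regions as the target. Crab pericardial organs illustrate the reason. Their ecdysis-triggering hormone is concentrated in parts that readily break off, particularly near the molt, so incomplete dissection can simulate about 95% depletion while the widespread peptide CCAP changes little. We do not yet know whether our tissue poses a similar risk.

If the target is localized, its regions will be scored before extraction. Exclusions will rest solely on anatomy and be tabulated by group. Complete and purposely trimmed preparations from fasted animals will establish how much loss alone contributes.

Depletion will be estimated as 1 − (fed content / fasted content), using verified preparations only. Release will be tested separately in timed hemolymph samples. Should verification prove impossible, we will give recovered amounts without a percentage and name unequal tissue loss as a possible cause. If the target proves evenly distributed, or both groups reliably yield whole preparations, this concern largely falls away.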